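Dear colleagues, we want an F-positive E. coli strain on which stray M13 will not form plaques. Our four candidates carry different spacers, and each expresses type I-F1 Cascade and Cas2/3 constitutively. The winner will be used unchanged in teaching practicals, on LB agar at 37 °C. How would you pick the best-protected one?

Protection is an end result with two possible sources, and measuring it will not reveal which is working. Leaves can likewise bleach despite faulty movement of a silencing RNA between cells, probably because it arrives by other paths. In your system, Cascade can suppress M13 without Cas2/3, so plaque counts would mislead anyone using them to prove degradation.

That error, however, requires a claim about mechanism. You are choosing a whole strain for its resistance and keeping it as tested. Binding may well provide much of the protection, and your choice would be the same.

We recommend ordinary plaque assays. Send all four candidates and a non-targeting control. We will plate serial dilutions of one M13 stock under your classroom conditions on three separate days, and select the strain with the lowest plating efficiency.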